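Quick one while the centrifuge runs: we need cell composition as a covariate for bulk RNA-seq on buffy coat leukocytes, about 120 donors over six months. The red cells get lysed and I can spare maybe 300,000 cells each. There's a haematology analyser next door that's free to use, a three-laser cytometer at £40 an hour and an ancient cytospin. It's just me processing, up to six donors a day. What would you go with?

I'd use the cytometer, with one small panel on the same lysed suspension that goes into RNA extraction. Buffy coat collection and lysis both shift the cell mix, so that is the composition you need. It also separates T, B and NK cells, which matter for expression. At roughly an hour per session, 20 to 40 processing days would cost £800 to £1,600, plus antibodies and setup.

Get the RNA portion into lysis buffer first. Then stain about 200,000 cells in 50 to 100 µL with a fixable viability dye, Fc block, and CD45, CD3, CD4, CD19, CD56, CD14 and CD16 for 20 minutes in the cold. Side scatter and CD16 will separate neutrophils from eosinophils. Wash, fix in 1 to 2% formaldehyde for 15 minutes, wash again and refrigerate. Collect 30,000 to 50,000 CD45-positive singlets, either that afternoon or the next morning, keeping the delay consistent. Practise on two or three spare samples, buy enough of each antibody lot for the study, and use bead QC and a saved gating template.

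The analyser is an option if money or time is tight and broad classes will do, but check the model. If it classifies by peroxidase, like the ADVIA 120, I'd use it only for the baso channel total. Neutrophils release myeloperoxidase even during gentle isolation, so some read as monocytes, and buffy coat preparation may well do the same. Other types can also misclassify lysed, washed cells, so compare with flow on about ten preparations first. Your 300,000 cells in 150 µL give 2 million per mL, but check its minimum volume. Either way, get a free whole blood count on every donor if you can, as a cross-check.

I'd keep the cytospin as insurance, using about 50,000 of the remaining cells. Fix the slide in methanol, and only stain it and count 200 to 400 cells if a flow run fails. If both fail, deconvolution of the RNA-seq can fill the gap.

In the model, use a few major fractions and leave one out, since they sum to 100%. Spread your comparison groups across processing days and library batches too.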